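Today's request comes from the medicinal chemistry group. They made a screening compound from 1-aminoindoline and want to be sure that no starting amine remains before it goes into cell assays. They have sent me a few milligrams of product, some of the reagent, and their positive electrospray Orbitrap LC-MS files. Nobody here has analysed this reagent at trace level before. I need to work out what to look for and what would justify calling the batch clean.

The formula gives [M+H]⁺ at 135.0917, but a blank trace there would not convince me. Its close relative, indapamide impurity C, can turn up chiefly at 147.0917 instead of 149.1073 through loss of two hydrogens. Taking off 2.01565 gives me a second candidate, 133.0760. I am arguing from a single analogue, so the two start as equals.

I will draw a chromatogram for each, initially at ±0.003 Da. Then I will run freshly dissolved reagent in a gentle full scan and spike it into the product. Whichever ion repeatably gives better signal-to-noise there sets my detection limit, and the other need not appear at that level.

A hit at 133.0760 could equally be protonated 1-aminoindole, and even the Orbitrap cannot distinguish identical formulas. Retention time must settle it, preferably against both compounds. If the masses share one peak profile, I will suspect oxidation after separation. If they elute apart, I probably have two substances.

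Before reporting, I will check that ratio and response survive changes in level, matrix and injection order. If both traces are empty, I will also inspect 131.0604 for further oxidation.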